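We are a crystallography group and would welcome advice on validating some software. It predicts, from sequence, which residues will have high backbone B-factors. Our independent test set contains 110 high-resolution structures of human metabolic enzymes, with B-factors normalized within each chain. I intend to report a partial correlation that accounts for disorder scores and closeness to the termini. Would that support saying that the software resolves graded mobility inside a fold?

It would not, because ordered internal loops generally have higher B-factors than helices and strands. Software that only found those loops would survive both adjustments. Use the following plan.

1. Make a competitor from PSIPRED predictions, starting with helix = 1, strand = 2 and coil = 3. The best order may differ for crystals, so try all six on your training structures and then fix it.

2. For each test enzyme, correlate both methods with the B-factors using Spearman's ρ, with tied ranks averaged.

3. Let the paired differences, software minus competitor, decide the claim. Publish their median and Wilcoxon signed-rank p-value alongside the two median correlations. If you retain your partial correlation, add secondary structure to it.

4. Run a structure-based simulator such as CABSflex through identical scoring to show what is realistically achievable. The rough upper reference of 0.7 for small-protein NMR ensembles may not carry over to your enzymes.

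Inspect strongly negative cases for cofactors or disulfides. Describe any win as better ranking of B-factors, since these also reflect packing and static disorder.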